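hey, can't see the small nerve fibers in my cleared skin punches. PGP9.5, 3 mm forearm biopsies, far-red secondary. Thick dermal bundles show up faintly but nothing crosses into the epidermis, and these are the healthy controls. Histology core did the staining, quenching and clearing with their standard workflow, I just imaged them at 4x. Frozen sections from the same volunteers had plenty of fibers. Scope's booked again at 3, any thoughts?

My best bet is that the core's quench dimmed your signal, since even the thick bundles are faint. Ask whether they used copper sulfate or Sudan Black after staining, and whether methanol was involved, which some antibodies dislike.

At 3, try 10x to 20x with higher NA, or a confocal, with 1 to 2 µm steps at the epidermal junction. These fibers are about a micron wide, so 4x can miss them. If they appear, it was mainly optics. If only the cut edges stain, suspect penetration and use thinner slices.

If everything stays dim, have the core run a spare punch split with and without quenching, plus a methanol-treated frozen section. If they use copper and your skin needs it, try it before the antibodies, so the dye isn't exposed. Results vary between labs, so check that on a spare piece too. Hold the remaining biopsies until then. For fiber counts, 50 µm frozen sections are your fallback.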